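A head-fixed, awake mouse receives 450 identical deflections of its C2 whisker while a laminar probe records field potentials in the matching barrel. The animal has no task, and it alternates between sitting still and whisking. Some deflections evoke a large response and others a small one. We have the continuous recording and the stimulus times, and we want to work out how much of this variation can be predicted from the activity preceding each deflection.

Fit the frequency band that defines cortical state separately for each recording, searching up to at least 40 Hz. The reason follows from how the responses arise.

A fixed input reaches a changing network, so write response = f(momentary activation, synchronization) + noise. Voltage at onset estimates activation. Synchronization is estimated by the share of power in the frequencies that distinguish states:

R(a,b) = power(a to b Hz) / power(1 to 50 Hz).

Under anesthesia, slow waves dominate, giving the customary a = 1 and b = 5. Quiet and active waking, however, differ up to about 20 Hz. Two trials can therefore share R(1,5) while occupying different states, and no choice of f can restore the discarded distinction. The limits must become parameters, which gives this procedure.

1. Set aside 30% of trials, since fitting requires an independent test.
2. Subtract onset voltage from the first 25 ms of each layer 4 response, and reduce these waveforms to two principal components.
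3. Estimate activation as the mean of the last 10 prestimulus milliseconds minus the mean from 1000 to 200 ms before onset. Avoid filters that spread the response backward.
4. Calculate R from the preceding two seconds, trying several values of a from 1 Hz and values of b from 5 to at least 40 Hz.
5. For each band, classify component-weight quintiles from activation and R with a support vector machine, predicting each quintile's mean.
6. Select the band by five-fold cross-validation within the training trials.
7. Score it and 1–5 Hz on test trials as 1 − (summed squared error / summed squared deviation from the mean response). Require a gain exceeding two resampling standard errors and no predictive power after shuffling.

Report each score with its band. Expect upper limits in the tens of hertz, and expect 1–5 Hz to miss roughly a third of the predictable variance. Extra channels are unlikely to help.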